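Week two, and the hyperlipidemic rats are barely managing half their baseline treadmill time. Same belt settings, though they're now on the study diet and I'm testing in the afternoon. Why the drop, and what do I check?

My best bet is the changed testing conditions, with the diet contributing. Two weeks is too early for atherosclerosis to limit running.

The exception is ApoE knockout or human ApoE2 rats on a rich Paigen diet (high fat, cholesterol and cholate), which can die suddenly around now, apparently from pulmonary edema or fat emboli. This varies between labs, but if that's your setup, stop the runs, switch to chow, and have the vet check lungs and lipids today.

Otherwise, I'd check these in order:

1. Afternoon testing may catch them at a different point in their rest and feeding cycle. Retest at the baseline hour after 48 hours of rest, matching food access, room temperature and handler.
2. The diet may reduce endurance through weight gain, altered fuel use or poor intake. Compare weights and food consumption with baseline, replace stale food, and calculate work done if you use an incline.
3. They may have lost familiarity with the treadmill. If they balk early without looking tired, give three daily sessions of 5 to 10 minutes at about 10 m/min, and keep your exhaustion criterion identical.
4. Sore feet or a belt problem can shorten runs. Inspect paws and nails, clean off grease, and measure actual speed and incline.

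Chow controls tested alongside them are the quickest way to separate these. If both groups dropped, suspect timing or procedure. If only the diet group stays low at the original hour, it is probably a real diet effect, and glucose and post-run lactate are useful next measurements.

Stop running any rat with weight loss, lameness, pallor or labored breathing, and have the vet examine it before retesting.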